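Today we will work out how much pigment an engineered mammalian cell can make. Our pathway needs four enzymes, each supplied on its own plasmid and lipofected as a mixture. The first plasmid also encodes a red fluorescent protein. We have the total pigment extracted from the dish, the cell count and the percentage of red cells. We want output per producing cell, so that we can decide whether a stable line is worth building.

Everything depends on your denominator. Cells take up thousands of plasmid copies, yet many red cells will not express every enzyme, and extra DNA is unlikely to help. Dividing by red cells could understate output roughly twofold. Run a parallel transfection with four distinguishable reporters, avoiding the pigment's fluorescence. Set each threshold using cells given the other three plasmids, and count live singlets above all four. Divide total pigment by that fraction times the cell count. The twofold estimate comes from limited evidence, so let your own count decide.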